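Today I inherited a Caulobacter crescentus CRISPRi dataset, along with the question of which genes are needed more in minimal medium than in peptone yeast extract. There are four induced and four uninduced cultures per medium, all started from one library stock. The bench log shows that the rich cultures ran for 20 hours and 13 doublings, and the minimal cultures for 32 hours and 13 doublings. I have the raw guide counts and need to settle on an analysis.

My first concern with two growth conditions is whether the knockdowns had equal opportunity to drop out. When one arm goes through more generations, log2 fold changes may not grow in proportion, and dividing by generations can make a shared defect look specific to one medium. That is when I would estimate each strain's doublings and align them with cyclic LOESS before testing.

The log gives 13 doublings for both. The minimal cultures took twelve more hours, but a strain with the same relative growth defect falls equally far behind over 13 doublings in either medium. There is no generation gap to correct. Aligning the samples anyway could remove a real, broad difference between the media, so I'll use the ordinary interaction analysis.

First, I'll check read depth and replicate agreement, and drop guides that are poorly covered in the uninduced cultures.

Second, I'll give DESeq2 the raw integer counts for all sixteen samples, with rich medium and no inducer as the reference levels.

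Third, I'll fit ~ medium * induced, where induced is just yes or no. The interaction is then the induction log2 fold change in minimal medium minus that in rich medium, so a negative value means the knockdown costs more in minimal.

Fourth, I'll test that coefficient with lfcThreshold=1 and keep adjusted P values below 0.05. With this coding, I am asking for more than a twofold difference in depletion.

Fifth, I'll look at whether separate guides against each gene agree, and plot the two media's fold changes against each other to see where the hits lie. Guides with almost no induced reads in either medium get flagged as uninterpretable, since I can't tell which defect is worse.

Finally, I'll ask for the strongest candidates to be built as single strains and their growth rates measured in both media. I can start the fit this afternoon.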